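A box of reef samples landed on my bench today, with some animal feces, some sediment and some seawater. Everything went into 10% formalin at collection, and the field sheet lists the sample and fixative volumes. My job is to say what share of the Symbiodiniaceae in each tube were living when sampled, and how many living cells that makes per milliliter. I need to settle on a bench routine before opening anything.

The usual move would be to dismiss viability dyes, since formalin kills everything, and call each intact cell alive. That probably inflates the answer by an unknown amount, because a dead cell can look perfectly sound. It also overlooks a usable signal. After 10% formalin, these algae reportedly keep trypan blue out during a short stain if they were living when fixed, and let it in if they were not. So shape will tell me what a cell is, and color will tell me its earlier state.

I should test that first, as it has little validation and I cannot assume it holds after long storage. I will fix healthy symbionts, heat-killed symbionts and known blends, matching the samples' storage as closely as I can. After identical processing, I want to see brown, blue and the expected ratios, respectively. I can tune the homogenizing and staining on them. Only if they will not separate do I retreat to reporting intactness.

Each tube then gets about five seconds of homogenizing, with fumes contained, and goes through 120 µm nylon mesh followed by 20 µm. Three volumes of filtrate receive two of 0.4% trypan blue, making 0.16%, for a timed five minutes.

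I will do eight hemocytometer counts in brightfield with the 20× objective. My targets are round, roughly 6–12 µm across, and show organelles and a clear pyrenoid or accumulation body, which I will verify at higher power. Golden-brown ones go in the live column and blue ones in the dead column.

The share alive is brown/(brown + blue). Live density is the chamber's brown-cell concentration × (sample volume + fixative volume)/sample volume × 5/3. Tubes with no cells stay in as zero densities with undefined fractions. My replicates are animals or independent collections, however many counts I make.

My report must note that completely digested cells are invisible, so this is not gut survival, and that showing growth would take unfixed samples.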